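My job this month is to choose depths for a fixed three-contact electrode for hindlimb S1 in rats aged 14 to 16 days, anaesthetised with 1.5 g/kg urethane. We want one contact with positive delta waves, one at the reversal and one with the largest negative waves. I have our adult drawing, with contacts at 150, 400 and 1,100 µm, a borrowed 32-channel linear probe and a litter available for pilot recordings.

I cannot reuse that drawing, and shrinking it would be worse. By this age the layers are about as thick as in adults, but the strong middle-layer sinks that put the adult reversal near 400 µm and the peak in layer V have yet to mature. A layer VI generator dominates, and its return currents make the upper layers positive. My 400 µm contact would be positive, and the deepest would miss the largest negativity.

First, I will pencil in 200 µm for positive waves in layer II, 850 µm for the minimum and 1,500–1,600 µm for negative waves in layer VI. The reversal should be gradual, around 750–900 µm in layers IV–V. The outer targets are only anatomical estimates.

Second, I will record several pups with the probe spanning the cortex. The reference goes in the neck, because a nearby one would distort the landmarks.

Third, I will align each profile to the pia and compute mean squared voltage at 0.5–3 Hz for each depth. After locating the trough and confirming opposite signs in simultaneous waves above and below it, I will take the median depth across pups and note the spread.

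Fourth, I will mark the tracks and assign layers histologically, dividing measured depths by the square root of section area after processing over area before.

Fifth, for ambiguous profiles, I will compute current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing. The sinks should be mainly deep.

I should expect weak signals and a broad minimum. Some pups may barely reverse, and the younger ones may lack a clear deep peak. These starting depths rest on few animals, so my pilot profiles will decide the final drawing.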